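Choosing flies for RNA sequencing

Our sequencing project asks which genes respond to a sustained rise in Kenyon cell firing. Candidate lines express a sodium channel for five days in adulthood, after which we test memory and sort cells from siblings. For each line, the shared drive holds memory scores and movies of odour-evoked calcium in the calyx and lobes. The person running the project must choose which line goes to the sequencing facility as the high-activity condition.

1. **Establish firing before submitting samples.** Days of channel expression can leave dendritic and axonal calcium looking normal in nearly spikeless cells. Choosing from the movies could give us a gene list for silencing.
2. **Patch somata in vivo on day five.** This matches the memory test and harvest. Record about ten cells per line and ten from equally induced, channel-free controls.
3. **Plot spike rate against current.** From about −60 mV, deliver one-second steps from −40 to +100 pA, 10 pA apart, making sure controls fire. Count only brief spikes, since plateaus exceeding 100 ms can accompany suppression.
4. **Check input resistance and confirm the channel current in voltage clamp.** These checks help exclude leaky recordings and failed expression.
5. **Image cell bodies if no rig is available.** Average odour-evoked ΔF/F across all of them, because dropping non-responders hides silencing.
6. **Choose a line that fires more at matched current.** If none does, change the manipulation and repeat. The evidence for misleading calcium comes from NaChBac in Kenyon cells, so test each construct individually.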